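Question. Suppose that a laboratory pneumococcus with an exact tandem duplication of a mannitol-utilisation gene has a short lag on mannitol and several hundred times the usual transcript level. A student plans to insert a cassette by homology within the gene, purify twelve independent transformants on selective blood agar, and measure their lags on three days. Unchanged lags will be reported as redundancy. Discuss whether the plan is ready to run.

Model answer. The plan draws a conclusion about each of two targets from a treatment that is free to strike either. Such an inference holds only if both are represented. Independent repeats don't ensure this, since a consistent bias recurs in every repeat.

The targets here may also differ in importance. Doubling a gene predicts about twice the transcript, so a several-hundredfold excess suggests that one copy, perhaps the one following the new junction, supplies most of it. Insertions confined to the quieter copy would leave the lag short and produce a false finding of redundancy.

The plan therefore needs amending. Identical copies can yield knockouts at very different rates, and the one driving the trait may be the one never obtained. This unexplained behaviour is documented at a single locus, so its presence here must be tested.

The student should place every insertion by PCR, anchoring outside the duplication for copy one and across the junction for copy two, and confirm that the duplication persists. If copy two is never hit, the student should compare reporters carrying no promoter, the native promoter, and the junction plus that promoter, checking growth for reporter burden. A stronger junction signal would implicate copy two. Proving it necessary still requires its disruption, for which a junction-specific homology arm is worth trying.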